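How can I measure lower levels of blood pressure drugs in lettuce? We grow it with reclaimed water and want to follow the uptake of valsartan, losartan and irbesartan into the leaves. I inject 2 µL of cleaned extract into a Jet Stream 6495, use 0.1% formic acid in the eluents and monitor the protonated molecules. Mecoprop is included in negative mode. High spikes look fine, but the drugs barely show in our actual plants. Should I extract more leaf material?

Try replacing the formic acid with 1 mM ammonium fluoride before you scale up the extraction. Acid is the intuitive way to make [M+H]+, but on your source most sartans can give about tenfold more signal with fluoride. That is far beyond the two- or threefold benefit you might assume, whereas extracting more leaf also brings more matrix. Mecoprop will probably change by a modest 20–40%, because the benefit depends on compound class.

1. Prepare the fluoride eluent without formic acid. Check column compatibility, follow your laboratory's fluoride handling rules and keep its waste away from acids.
2. Make a solvent standard at 5–10 ng/mL for your 2 µL injections. It must stay in the linear range even if the response climbs tenfold or more, or you will underestimate the improvement.
3. Run replicates with each additive, looking at both polarities. Flush thoroughly when changing over, and open up the acquisition windows, because the pH change moves peaks.
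4. For each compound, calculate gain = mean fluoride area / mean formic acid area. Some sartans may fall short of tenfold.
5. Pick the additive that suits the compounds with the largest changes. Mecoprop can stay in negative mode within the same run.
6. Dilute the standard until the weaker transition has a signal-to-noise ratio of 10. This tells you whether the bigger peaks really let you measure less.
7. Test your lettuce extracts separately. The matrix effect is 100 × (spiked extract area − unspiked extract area) / solvent standard area, and you want 80–120%. If it lies outside that range, improve the cleanup. Use labeled surrogates regardless, as suppression can survive purification.

Treat tenfold as a planning figure. It has been established only narrowly, on one source design, and does not guarantee the same improvement in leaves. Your spiked extracts will show whether you still need more tissue.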